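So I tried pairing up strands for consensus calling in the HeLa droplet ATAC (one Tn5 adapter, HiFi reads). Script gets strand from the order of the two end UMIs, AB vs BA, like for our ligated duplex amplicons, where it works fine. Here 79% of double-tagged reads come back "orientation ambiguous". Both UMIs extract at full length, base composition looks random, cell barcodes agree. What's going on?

Your two UMIs are probably copies of each other, so the script sees AA and cannot choose between AB and BA. With one Tn5 adapter, a strand's ends are complementary. After one end is tagged, the strand can fold back and extend its 3′ end across its own UMI and barcode, passing all the checks you describe.

1. Compare the two UMIs in about 100 ambiguous raw reads, reverse complementing one and allowing one mismatch. Widespread matches support self-copying.
2. If they differ, check whether the script extracts one end twice or requires a reciprocal BA partner, which this library will rarely supply.
3. Either way, drop strand pairing, including for the other 21%. UMIs added by PCR primers mark priming events, so their order doesn't identify the original strand as it does in your ligated amplicons.
4. Keep the reads, group them by cell barcode and both insertion sites, and call an ordinary consensus, ideally from three or more reads. Early PCR errors can survive, so require support from multiple cells for variants.

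For accessibility, that is all you need. True duplex calling requires marking the strands before amplification, for example with forked or mismatched adapters. HiFi's by-strand mode won't substitute, because it reads the two strands of a PCR product.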